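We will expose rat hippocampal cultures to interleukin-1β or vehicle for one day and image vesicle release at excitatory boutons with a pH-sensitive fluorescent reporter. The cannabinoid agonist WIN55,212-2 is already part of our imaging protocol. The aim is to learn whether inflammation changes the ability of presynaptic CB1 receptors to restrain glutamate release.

The primary comparison will be full 2-AG concentration-response curves, together with THC responses, in cytokine and vehicle sister cultures. WIN55,212-2 alone could mislead. At excitatory synapses in rat hippocampal cultures, one form of HIV Tat leaves its curve unchanged while cutting 2-AG potency about fourfold and removing most of THC's effect. Labs disagree on that finding, and cytokines may act differently, so we will run all three agonists to see whether they diverge here. Doses will bracket both groups' half-maximal responses. We will report preserved CB1 function only if all three match vehicle.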